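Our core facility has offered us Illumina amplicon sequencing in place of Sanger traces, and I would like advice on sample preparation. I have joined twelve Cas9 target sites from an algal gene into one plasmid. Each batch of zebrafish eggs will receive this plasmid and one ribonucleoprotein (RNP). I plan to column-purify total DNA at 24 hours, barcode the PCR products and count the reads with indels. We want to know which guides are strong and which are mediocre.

The detail that matters is that you are extracting total DNA when your targets are on an injected plasmid. Much of that plasmid apparently stays in the cytoplasm and escapes editing, yet it amplifies alongside the nuclear copies. Your edited read fraction would be the nuclear editing rate times the share of plasmid in nuclei. Deeper sequencing only measures that diluted value more precisely, and the share may vary between batches. Make your libraries from isolated nuclei.

1. Put 10 pg of plasmid into the cytoplasm at the one-cell stage. Use another needle to put about 3 fmol of RNP, twice a genomic dose, into the yolk, so nothing is cut beforehand.
2. Collect and dechorionate 20 embryos per guide at 24 hours. Rinse three times with 1 mL of ice-cold 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine.
3. Crush them on ice with a micropestle in 20 µL of that buffer. Spin at 10,000 × g for 8 minutes at 4°C, then remove and keep the supernatant.
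4. Take up the pellet in 200 µL of cold buffer and layer 200 µL of 1 M sucrose in PBS beneath it. Spin at 5,000 × g for 8 minutes at 4°C. Do this twice, keeping the pellet.
5. Digest the nuclei in a final 400 µL of 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Allow 2–3 hours at 55°C, mixing occasionally, and 10 minutes at 95°C.
6. Amplify 3 µL in a 30 µL reaction using backbone primers, with a product sized for your reads. Barcode it and compare indel fractions at equal doses.

The supporting evidence is slim and rests on Sanger readouts. Barcode a few supernatants as well to see whether the nuclei are enriched for edits, and include a no-RNP sample to establish background error.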